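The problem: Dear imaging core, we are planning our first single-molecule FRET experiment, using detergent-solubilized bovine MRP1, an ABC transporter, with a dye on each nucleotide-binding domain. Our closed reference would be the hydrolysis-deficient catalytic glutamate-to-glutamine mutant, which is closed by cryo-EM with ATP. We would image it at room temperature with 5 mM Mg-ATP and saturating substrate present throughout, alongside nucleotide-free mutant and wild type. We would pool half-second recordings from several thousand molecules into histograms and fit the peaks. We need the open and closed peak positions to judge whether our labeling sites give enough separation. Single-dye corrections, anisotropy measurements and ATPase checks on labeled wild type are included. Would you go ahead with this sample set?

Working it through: What matters here is whether the mutant with ATP will supply a recognizable closed peak. A cryo-EM structure can represent a selected subset of particles, so it does not promise that every molecule will be closed. Still, this mutation largely removes hydrolysis, the main route to reopening, and 5 mM Mg-ATP remains present during imaging. Closed molecules should accumulate even at room temperature, and you need their peak position rather than complete occupancy.

The reference also contains substrate, which might conceivably hold it open. From what I know of MRP1, though, substrate draws the two halves closer and favors ATP-driven closure. Any remaining substrate-bound open molecules should give a shoulder at lower FRET, without moving the position of the tightly dimerized state.

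Could the mutation itself alter the geometry or the dyes' surroundings? Comparing nucleotide-free mutant with wild type tests that for the open state, and the structure supports the closed one. Changes in dye brightness or rotational freedom could masquerade as distance changes, but your single-dye corrections and anisotropy measurements address those. The ATPase check covers the risk that labeling in detergent has disabled the protein.

That leaves the short recordings. Half a second may be far less than a closed-state lifetime, which would matter for kinetics, but thousands of snapshots sample the population perfectly well. Fast motion between open conformations may broaden or average the open peak. That is nevertheless the signal you will have to distinguish from closure in later experiments, so it is the appropriate baseline for judging these sites.

None of these differences seems likely to spoil the measurement you want. A clear new peak with ATP, resolved from the nucleotide-free distribution, would justify the labeling sites, while heavy overlap would argue for another pair. I am fairly confident that this sample set can make that decision, and I would go ahead with it as described.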